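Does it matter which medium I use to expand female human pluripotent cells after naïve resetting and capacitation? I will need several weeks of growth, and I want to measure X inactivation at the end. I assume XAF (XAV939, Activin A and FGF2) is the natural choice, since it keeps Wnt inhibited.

It does matter. Chemically reset H9-EOS cultures lose inactive X marks faster in XAF than in E8, for unknown reasons, and XAF leaves no bulk XIST by around week seven. Score erosion as loss of both the XIST cloud and the H3K27me3 domain, since XACT can linger even where both remain. For another line or resetting method, keep a small XAF culture from the same batch, passaged identically, and compare both media with baseline at weeks three and seven. Put your main culture in E8 and harvest early.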